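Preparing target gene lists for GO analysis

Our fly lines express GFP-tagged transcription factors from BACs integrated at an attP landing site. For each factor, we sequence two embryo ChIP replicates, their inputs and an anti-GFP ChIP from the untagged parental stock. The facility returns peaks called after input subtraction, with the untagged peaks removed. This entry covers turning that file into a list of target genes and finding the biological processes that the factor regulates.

The usual approach is to assign every peak to its nearest gene, but this can turn the factor's chromosomal neighbors into false targets. Reads from the entire BAC align to its native locus, where suspect peaks can accumulate despite both controls. They can make up a quarter or more of a short list.

1. **Find the whole clone's coordinates in your assembly.** The flanking genes have extra copies too. If there is no record, align the clone's end sequences or find the raised plateau in tagged versus untagged input.
2. **Count the peaks in that interval.** Compare the count with N × L/G, where N is total peaks, L is clone length and G is mappable genome size. Also count equally long flanking windows, because real sites cluster.
3. **Set aside every peak in the interval.** This step matters most. Multiplying copy number by c leaves c × (ChIP − input) after subtraction, which can lift background over the threshold. Both replicates carry the BAC, so neither reproducibility nor significance earns an exemption.
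4. **Derive the motif from the remaining peaks.** This keeps it independent of the calls being judged.
5. **Restore peaks individually, on independent support.** A strong motif match near a distinct summit qualifies, provided random windows of equal size in the interval rarely match. Leave the rest unresolved, even at the factor's own gene.
6. **Check the outcome.** No pile-up should remain between the clone's ends, and excluded peaks should be relatively motif-poor. If density and motif frequency were ordinary all along, flagging may suffice.
7. **Now assign genes and run GO.** Report the interval and the excluded and restored peaks, since real sites without motifs may have been lost.

The evidence for this procedure is limited, and copy number is a likely but untested cause, so run the checks for every line. Prefer comparing ChIP/input ratios between genotypes, which cancels c in principle, but check those results too.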